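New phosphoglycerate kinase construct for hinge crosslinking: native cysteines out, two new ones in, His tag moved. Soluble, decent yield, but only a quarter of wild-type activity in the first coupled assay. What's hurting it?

My first suspect is the native cysteine replacements, especially if you put serine at a buried position, which can loosen packing without hurting solubility. Alanine or valine is often tolerated better. Next, the new cysteines may have formed a disulfide that restricts the hinge, or replaced residues needed for closure. The tag comes third, although PGK's termini pack close together and can be sensitive to additions.

Since this is one assay, repeat it beside wild type before recloning. Check concentration and purity on a gel, and confirm that doubling PGK doubles the rate while doubling GAPDH changes nothing. Include an aliquot treated with 10 mM fresh DTT for 30 minutes. If the new cysteines come within about 4 Å, a disulfide might survive that or reform on dilution, so also try 50 and 100 mM, kept in the assay, with wild type treated alike. If activity returns, oxidation was the problem, so store it reduced and desalt just before crosslinking.

Otherwise, make two constructs in parallel: wild type with the moved tag, and the cysteine-free protein with the original tag. If the first is slow, move the tag back or cleave it. If the second is slow, try other replacements or restore buried cysteines, which may never react with your crosslinker anyway. If both are healthy, test the new cysteines singly and shift the offender to a nearby exposed position.

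A stable construct with normal Km values may still be usable at quarter activity, provided you compare it with its own uncrosslinked control and confirm that the control's thiols are free.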